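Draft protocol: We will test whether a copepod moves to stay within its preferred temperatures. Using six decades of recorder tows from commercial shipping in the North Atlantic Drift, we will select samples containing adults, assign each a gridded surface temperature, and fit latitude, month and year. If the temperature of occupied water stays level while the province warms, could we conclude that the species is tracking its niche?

Comments: You see the animal only where someone happened to look. When looking shifts along a gradient, that gradient enters the result. Plasma dried on a glass-fibre strip, for instance, yields more protein near the red cells, for reasons unknown, so moving the cut changes the reading from the same blood.

Here the ships make the cut. Even a copepod spread evenly everywhere could seem to escape warming, because Drift recorder locations themselves cool after adjustment for latitude and month. The bias exceeds the provincial warming, and route drift is the probable source. A level line therefore would not establish tracking.

1. Extract temperatures for all sampled cells and months, including those without the copepod, and for the full province, from one product.
2. Apply the same month, latitude and year model to both, with sampled cells weighted as in your main analysis.
3. Compare year slopes and intervals. If they differ, judge occupied water against sampled water, and limit the claim to those locations.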